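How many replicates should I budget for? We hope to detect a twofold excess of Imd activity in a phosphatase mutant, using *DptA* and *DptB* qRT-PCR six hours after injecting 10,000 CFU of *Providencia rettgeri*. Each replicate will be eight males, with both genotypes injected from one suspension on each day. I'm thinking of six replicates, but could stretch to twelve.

Day-to-day variation in the inoculum is the obvious threat, but sharing a suspension lets you treat day as a block.

Your calculation, though, assumes that doubling a signal doubles its readout, even under intense stimulation. Where an output has levelled off, the difference disappears before you measure it, and replication only makes the apparent absence more precise. Diptericins probably level off in this infection, although the cause isn't settled. Twelve replicates could give you a tight interval around no change, and misplaced confidence that the phosphatase does nothing.

Settle the transcript before the sample size. At your dose and time, both Diptericins can fail completely to register a lost negative regulator, while *Attacin D* registers it. *AttD* is also driven by Imd alone here. Recheck that if you change the challenge, since pathway dependence shifts with the stimulus and added Toll input can obscure a repressor of Relish-only transcription.

Because results aren't consistent between laboratories, begin with a pilot of perhaps three days, using wild type, your mutant and a *pirk* mutant, each infected and unchallenged. The *pirk* flies should exceed infected wild type for *AttD*. If they don't, try a lighter dose or another transcript. If they do, use the pilot's variation in *AttD* ΔCt to calculate how many replicates will detect one cycle, which is a twofold change in that transcript.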